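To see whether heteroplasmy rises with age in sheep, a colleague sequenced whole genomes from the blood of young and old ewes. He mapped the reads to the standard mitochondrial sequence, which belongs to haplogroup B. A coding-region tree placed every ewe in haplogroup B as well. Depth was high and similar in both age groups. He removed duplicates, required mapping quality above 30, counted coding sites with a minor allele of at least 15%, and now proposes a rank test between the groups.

He can go ahead. Heteroplasmy counts can be inflated when some animals belong to a deep maternal lineage different from that of the reference, and such animals need remapping before any comparison. Here the tree puts all the ewes in the reference's own haplogroup, so the alignments are already matched and a second reference is unnecessary. He should run the rank test on his existing counts and report it with and without any excluded outliers. As in any such screen, individual calls may still reflect contamination or nuclear copies.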